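Anyone growing single mammary cells in gel would naturally assume that an empty-looking well holds no progenitor. Some progenitors, however, make clones too small to see. Replating every well into a second colony assay reveals them, whereas counting by eye shortchanges populations that make small clones.

In general, defining a positive by the look of the familiar examples hides every real case that looks different.

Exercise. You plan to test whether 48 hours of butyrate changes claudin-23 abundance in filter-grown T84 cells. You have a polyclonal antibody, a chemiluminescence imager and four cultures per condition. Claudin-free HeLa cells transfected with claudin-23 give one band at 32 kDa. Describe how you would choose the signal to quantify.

Solution. Choosing the band level with HeLa would make appearance the test of identity. The rest of the lane would be written off like the empty-looking wells. In this system the overlooked material is large: endogenous T84 claudin-23 runs near 130 kDa, probably as an SDS-stable oligomer. Measuring at 32 kDa would miss the protein and any response to butyrate.

Use the transfected cells only to establish antibody recognition, because they do not predict native migration. Just as every well is replated, every band should face a second test. Probe an intact membrane covering 15–250 kDa, with two independent knockdowns and a non-silencing control at equal differentiation. Quantify bands that decrease in both knockdowns, and treat those that persist despite effective depletion as probably nonspecific. Report the masses with your lysis, reduction and heating conditions.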